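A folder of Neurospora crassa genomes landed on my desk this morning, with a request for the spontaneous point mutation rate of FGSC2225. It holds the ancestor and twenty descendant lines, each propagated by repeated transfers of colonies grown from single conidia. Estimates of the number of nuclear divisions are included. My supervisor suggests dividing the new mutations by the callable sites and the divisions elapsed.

This strain would concern me in a cross. It largely lacks repeat-induced point mutation (RIP), so averaging its genome with a proficient partner's roughly halves the proficient sexual rate. These lines, however, passed only through conidia, and RIP does not operate during vegetative growth in any strain. Its competence has no bearing on this job. I'll follow the suggestion, calling mutations against the ancestor and dividing their total by callable sites times divisions, summed over lines. I'll report that as FGSC2225's rate per site per mitosis, with a confidence interval.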